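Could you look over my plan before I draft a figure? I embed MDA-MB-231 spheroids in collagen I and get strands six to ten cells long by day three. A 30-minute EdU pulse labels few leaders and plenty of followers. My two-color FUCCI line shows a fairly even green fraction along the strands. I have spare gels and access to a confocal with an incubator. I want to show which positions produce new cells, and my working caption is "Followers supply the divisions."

Hold that caption until you have counted mitoses. Cells can replicate DNA at the rear and move forward during G2, so leaders may divide most despite labeling least. FUCCI green pools S with G2, allowing opposite gradients to cancel.

1. Stain the spare gels for EdU, cyclin B1, phospho-histone H3 and Ki-67. Score EdU as S, phospho-histone H3 as M, and cytoplasmic cyclin B1 without phospho-histone H3 as G2.
2. Plot raw fractions, G2/S and M/Ki-67 by rank from the tip. Fixed positions and uniform phase durations give flat ratios, so a tipward rise suggests drift.
3. Vary the EdU pulse from 15 to 120 minutes, fixing immediately. With drift, older, unlabeled G2 cells sit ahead of younger, labeled ones.
4. Film the strands and count divisions per cell-hour at each rank. Align about a hundred tracks backward from division, and average their signed velocity relative to the tip.

Base the caption on raw mitotic fractions, confirmed by the movies. Labs disagree about this drift, so let those tracks decide whether your cells show it.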